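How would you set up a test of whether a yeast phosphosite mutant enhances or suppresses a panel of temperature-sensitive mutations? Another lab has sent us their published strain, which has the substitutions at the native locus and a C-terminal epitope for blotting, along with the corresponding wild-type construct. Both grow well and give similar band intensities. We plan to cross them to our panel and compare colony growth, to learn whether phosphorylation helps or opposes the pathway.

First build an allele that contains only the substitutions, using the published strain as a DNA donor. A tag can reverse the sign of an interaction. The allele net1-6cdk-TEV-9Myc reportedly worsens mitotic exit mutants, whereas untagged net1-6cdk suppresses them. Your matched wild type cannot exclude this, because a tag might matter only on the mutant protein. Healthy growth and similar bands do not exclude it either.

1. Amplify the region spanning the substitutions, leaving out the tag.
2. Insert a counterselectable cassette at the native locus of your own wild type, then replace it with the mutant fragment, as in delitto perfetto. Work in a diploid if interrupting the gene impairs growth.
3. Sequence the complete gene. Recombination can bring in only some of the sites, so verify each one and the native stop codon.
4. Check that the new allele retains the cellular defect for which you chose it.
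5. Cross it to each conditional mutant and germinate at a permissive temperature, such as 23°C. Track the unmarked allele by PCR or sequencing.
6. Confirm that the conditional single-mutant progeny are still temperature-sensitive, since background suppressors can segregate.
7. Spot tenfold dilutions of several independent doubles next to their single-mutant siblings. Bracket each conditional mutant's growth limit so that you can see both worsening and rescue.

Do not use deletions of upstream regulators as a shortcut, since those proteins may have other functions. If timing matters to your model, follow synchronized cells too. Even an untagged allele reports on the substitutions, which may do more than prevent phosphorylation.

The evidence for reversal involves one allele and is partly unpublished. It does not mean that tags usually mislead, and the donated strains remain useful for blots. If your answer differs from earlier work, compare wild-type and mutant alleles, each with and without the tag, in the same conditional background.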